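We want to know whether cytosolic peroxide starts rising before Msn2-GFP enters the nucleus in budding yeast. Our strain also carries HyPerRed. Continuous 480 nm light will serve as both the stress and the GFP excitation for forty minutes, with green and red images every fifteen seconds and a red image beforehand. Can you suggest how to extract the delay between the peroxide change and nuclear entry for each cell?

A quick overlay would suggest that Msn2 enters the nucleus while peroxide is steady or dropping. In yeast lit this way, raw HyPerRed is flat for a couple of minutes and then falls even though peroxide rises, probably because bleaching overtakes the brightening. The bend in that trace therefore can't serve as the peroxide onset, and the flat stretch doesn't show that production has yet to begin.

Build the peroxide time course first:

1. Run separate cells carrying the peroxide-insensitive C199S probe through the same blue intensity and two-color imaging schedule.
2. Divide each cell's red trace, for both probes, by its pre-illumination value.
3. Divide each normalized sensor trace, frame by frame, by the mean normalized C199S trace. Include the earliest frames.

Assuming both probes fade in equal proportion, a climb above 1 reports increased peroxide. Avoid detrending with a decay fitted to the sensor itself, since that can absorb a gradual rise and distort your timing.

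Then take each cell's peroxide onset from its corrected ratio and subtract it from that cell's nuclear entry time.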